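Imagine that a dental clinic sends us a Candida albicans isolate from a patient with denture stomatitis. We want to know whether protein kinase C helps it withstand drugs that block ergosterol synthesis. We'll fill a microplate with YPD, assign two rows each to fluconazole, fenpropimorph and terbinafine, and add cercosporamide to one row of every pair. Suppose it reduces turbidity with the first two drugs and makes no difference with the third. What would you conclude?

Many of you will say that Pkc1 matters for two drugs only. Yet this very pattern occurs in a clinical isolate in YPD where another Pkc1 inhibitor, staurosporine, enhances all three. And when laboratory strains lose PKC1, they become hypersensitive to terbinafine, recovering their tolerance when the gene is returned.

Why would the selective inhibitor miss it? Perhaps the compounds interact in a way that inactivates one, or perhaps cercosporamide has an off-target effect on the cell. Those are possibilities, and notice that our successful fluconazole rows exclude neither.

So we set up four kinds of well: vehicle, staurosporine at 37.5 nanograms per milliliter, terbinafine at 2 micrograms per milliliter, and both. After 48 hours in YPD at 30°C, we read optical density at 600 nanometers. We ask whether terbinafine removes a larger share of growth with staurosporine present, using the staurosporine-only wells to account for toxicity.

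Since staurosporine blocks many kinases, a yes is supporting evidence. Choose staurosporine for the terbinafine rows, and let a PKC1 mutant settle the attribution.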